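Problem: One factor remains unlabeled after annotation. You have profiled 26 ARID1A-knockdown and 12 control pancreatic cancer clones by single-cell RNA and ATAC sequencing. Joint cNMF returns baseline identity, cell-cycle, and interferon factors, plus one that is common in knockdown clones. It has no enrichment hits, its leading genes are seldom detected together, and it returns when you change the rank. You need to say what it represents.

The telling detail is that the leading genes seldom appear together. Cells can earn the same high usage by expressing different subsets of them. Naming a state would hide those differences, and discarding the factor would lose them.

Measure resemblance first. Using the top 20 genes, draw up to 100 cells 200 times from the top 5% with nonzero usage, and calculate median cell-cell Pearson correlation. Use interferon as a coherent benchmark.

Next, calculate the Spearman correlation between each clone's median usage and its dispersion, the median distance to its centroid in 30 principal components. Require 20 cells per clone.

Calibrate both statistics by independently shuffling 1,500 variable genes plus the factor's top 50 across cells. Refit 30 shuffles at the same rank, keeping observed dispersions. Calculate P = (1 + null values at least as extreme)/(1 + null factors).

Report a signature-poor axis of transcriptional variability if similarity is unusually low, dispersion correlation is unusually high, and usage tracks ATAC peak entropy. Associations must survive depth matching and hold within knockdown clones. A factor tracking quality is technical, and mixed results remain unresolved.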